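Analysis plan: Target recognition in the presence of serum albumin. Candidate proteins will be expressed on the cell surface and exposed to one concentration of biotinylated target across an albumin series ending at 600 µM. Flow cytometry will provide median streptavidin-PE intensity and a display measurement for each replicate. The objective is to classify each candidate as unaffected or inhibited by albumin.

Every candidate will be compared, at each albumin concentration, with an unrelated reference that binds the same target and lacks albumin affinity. A constant baseline will not be assumed, because high albumin may inflate binding-dependent signal and mask inhibition without moving the negative controls.

Controls will be examined first. Increasing signal from the parental scaffold or an irrelevant-target binder will prompt investigation of nonspecific staining. The display tag will be checked for albumin binding.

Intensities will be background-corrected, divided by display level and scaled to each clone's albumin-free value. The endpoint, Q, is the candidate's scaled value divided by the reference's. Values near one will be classified as retained binding. Progressive declines will be flagged as possible competition and compared with occupancy = T/[T + Kt(1 + A/Ka)], using free target and albumin concentrations (T, A) and their dissociation constants (Kt, Ka).

Support for the inflation is narrow, and Q is an unvalidated approximation assuming proportional enhancement. Occupancy will therefore be matched where feasible and the analysis repeated with a second reference. No affinity gain will be inferred.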